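Can a reading change when its source has not? On strips that separate blood, the plasma looks uniform, yet pieces cut beside the red cells yield more protein. Nobody knows why, but moving the cut changes the answer.

DNA replication origins are often assayed at one point on a peak of newly made DNA. A deletion that brings that point nearer the summit makes the origin seem stronger. Both methods confuse where we sampled with how much there is.

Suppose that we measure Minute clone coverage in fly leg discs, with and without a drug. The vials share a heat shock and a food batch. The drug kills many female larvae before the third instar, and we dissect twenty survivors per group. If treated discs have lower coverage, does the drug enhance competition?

Treatment changes who is available to measure, which pulls the mean toward those who remain.

| Strip or origin | Flies |
|---|---|
| Sampling position | Sex |
| Moved cut or assay site | Male-rich survivors |
| False change in amount | Possible false enhancement |

In wing pouches, Minute coverage is lower in males without detectably greater border death. For legs this is only a suspicion, but it leaves enhancement unproven.

Sex the larvae, and test for a gap using untreated brothers and sisters from one vial. Compare treated males with control males from the same batch, and measure border apoptosis separately. Lower coverage with unchanged death would suggest altered growth.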